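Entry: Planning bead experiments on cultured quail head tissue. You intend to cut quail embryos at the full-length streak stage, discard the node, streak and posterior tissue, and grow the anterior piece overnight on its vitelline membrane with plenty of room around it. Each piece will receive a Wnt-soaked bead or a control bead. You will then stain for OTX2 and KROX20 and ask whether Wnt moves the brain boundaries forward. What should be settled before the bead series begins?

Possible fault: Tissue movement can pass for a bead effect. In chick explants cut this way at HH4, the halves of the neural plate develop separately, collide and fold back into the midline gap, often putting OTX2 behind KROX20. Closing the gap and confining the tissue preserves order for about a day. Quail may well behave alike.

Check: Without beads, prepare about ten explants as planned and ten closed ones. For the latter, push the cut sides together with an eyelash knife, then use a 250°C soldering iron to burn small spots in the membrane all around the tissue, close to its edge. Confirm contact, record the head-to-tail axis and incubate for 24 hours. Score order only where both markers appear. Co-stain for CHORDIN and treat positives separately, as they contain node-derived tissue.

Action: If closed explants also reverse, film more to see whether the gap reopens. If both groups keep their shape and order, retain your setup. If only the open group reverses, close and confine every explant in both bead groups.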